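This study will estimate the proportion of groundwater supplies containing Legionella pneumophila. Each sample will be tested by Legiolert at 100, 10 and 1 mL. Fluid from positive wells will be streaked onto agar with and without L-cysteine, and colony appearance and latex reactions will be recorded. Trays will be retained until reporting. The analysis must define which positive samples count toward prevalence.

Classification will rest on species identification. Some L. pneumophila grow weakly without cysteine, even on subculture, and also miss both serogroup 1 and 2–14 latex, so excluding them would understate prevalence.

Typical colonies with that pattern will be entered as presumptive L. pneumophila and remain so until tested. For mip qPCR, 1 mL of well fluid will be pelleted at 13,000 × g for two minutes, resuspended in 200 µL of water and heated at 95°C for ten minutes. Each 10 µL reaction will receive 1 µL. Duplicate MALDI-MS, requiring one score above 2.00, will serve as an alternative, with unidentified spectra considered inconclusive.

Identification by either method will count as confirmation, although agreement will be sought above action levels. Latex-positive samples will also be checked. A sample will be classed as falsely positive only after its other positive wells and dilution trays fail identification.

Because the frequency of atypical isolates is poorly known, they will be tabulated separately, with their cysteine results.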